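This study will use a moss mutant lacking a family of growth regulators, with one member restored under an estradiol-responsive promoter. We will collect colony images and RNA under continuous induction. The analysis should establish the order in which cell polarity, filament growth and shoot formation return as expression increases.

We will rank processes by the lowest dose that visibly restores each, since phenotype can distinguish doses that RT-qPCR cannot. Rescue can unfold below 1 nM, where twofold changes can matter, so tenfold dilutions risk merging stages. Doses will therefore be 0, 0.02, 0.2, 0.4 and 0.9 nM, plus the 1 µM some lines require for full induction. Before declaring saturation or failure, we will compare all phenotypes and the top two doses' transcripts. Should low doses differ, we will first try narrower intervals there. Should 1 µM increase expression or rescue, we will titrate between 1 nM and 1 µM.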